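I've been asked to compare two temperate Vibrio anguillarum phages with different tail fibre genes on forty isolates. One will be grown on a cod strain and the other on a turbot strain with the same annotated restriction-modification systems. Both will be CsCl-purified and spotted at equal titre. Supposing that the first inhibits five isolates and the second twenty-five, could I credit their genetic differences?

Everything is matched on the day of the test, but the two samples will reach that day by different routes. Biological material can retain a state set earlier, and treating it identically afterwards doesn't reset it. I'm reminded of rat visceral fat, which responds to angiotensin II in culture when taken from fed animals at midday, but appears unresponsive after a fast, probably because a signalling protein has run low.

My donors are the cod and turbot strains, and each is tied to one phage. I could end up crediting tail fibres with a gap that the bacteria created. The analogy can't tell me which strain would favour breadth.

So no, I couldn't. In these phages, propagation host alone can move the spot-test range from around 10% to 70%, which would cover my whole difference. Methylation is the suspect, and ordinary sequencing wouldn't show it. Purification and matching gene lists offer no guarantee either. I'll check that both phages grow on both strains, prepare all four plaque-purified stocks, and spot them together in triplicate. Only a difference between stocks from the same host will go down as an effect of phage genotype.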